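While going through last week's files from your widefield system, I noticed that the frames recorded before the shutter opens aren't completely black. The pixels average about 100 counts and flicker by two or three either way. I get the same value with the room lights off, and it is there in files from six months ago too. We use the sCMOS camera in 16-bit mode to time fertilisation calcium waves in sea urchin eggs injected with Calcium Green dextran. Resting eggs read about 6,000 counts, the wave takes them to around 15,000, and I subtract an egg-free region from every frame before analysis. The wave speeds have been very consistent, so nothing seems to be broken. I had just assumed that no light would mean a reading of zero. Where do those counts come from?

Those counts are a deliberate offset added by the camera, and about 100 is normal for an sCMOS. The flicker is mostly read noise, the small electronic uncertainty in measuring each pixel. Without the offset, negative fluctuations would be clipped at zero, biasing faint signals upwards.

Your egg-free subtraction already removes the offset along with background light. Just keep doing it before calculating any ratio such as ΔF/F0. Two or three counts of noise are negligible beside a 9,000-count rise, and a constant offset cannot alter wave timing, so nothing needs changing.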